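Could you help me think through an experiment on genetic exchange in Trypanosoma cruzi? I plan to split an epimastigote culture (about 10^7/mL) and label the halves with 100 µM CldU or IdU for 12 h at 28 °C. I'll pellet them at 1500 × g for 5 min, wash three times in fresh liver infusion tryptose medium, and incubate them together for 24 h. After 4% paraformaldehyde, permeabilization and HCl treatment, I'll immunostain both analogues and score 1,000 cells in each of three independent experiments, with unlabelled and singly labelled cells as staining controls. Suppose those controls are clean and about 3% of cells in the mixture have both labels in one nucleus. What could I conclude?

My first thought is whether the washes leave enough analogue to label the other population. If each dilutes it roughly fiftyfold, 100 µM falls to about 1 nM. Leakage from intracellular pools might add tens of nanomolar, and DNA from a few percent of cells dying perhaps a similar amount or less. These rough amounts are thousands of times below the labelling dose and must compete with nucleosides in a rich medium. I would expect at most faint, widespread labelling of replicating cells, so carryover is a poor explanation for a distinct 3%.

Next I consider what else the treatments do. Halogenated analogues can stress replication, and DNA damage could encourage exchange, so the frequency may differ from that in untreated cultures. That would affect how often transfer occurs without making it spurious. A brief spin at 1500 × g is routine for epimastigotes and shouldn't fuse them, particularly as the halves are washed separately. Paraformaldehyde can preserve touching cells as clumps, but I am counting both labels within one nucleus, which can be distinguished from a neighbour or a kinetoplast. Permeabilization and HCl expose the epitopes after fixation and shouldn't move DNA between nuclei. The antibodies can cross-react with the wrong analogue, but the clean singly labelled controls address that directly.

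I would conclude that about 3% of scored cells have nuclei containing labelled DNA from both populations, which supports genetic exchange during the 24 hours together. Growing singly labelled cells in cell-free medium conditioned by the other washed half would be a simple confirmation, and I expect it to be negative. The 3% is a detected frequency under these conditions, since exchanges between identically labelled cells, or involving cells that never took up label, are invisible. It doesn't establish whether transfer occurred by fusion or another route, or whether the DNA recombined and is stably inherited.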